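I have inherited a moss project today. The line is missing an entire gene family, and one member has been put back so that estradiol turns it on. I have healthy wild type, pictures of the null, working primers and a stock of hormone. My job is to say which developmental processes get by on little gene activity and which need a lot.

I should put most of my plates below 1 nM and reserve one for 1 µM. That gives me 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus the high dose. My instinct was to use powers of ten, but XVE/LexA can take moss from null to nearly normal before 1 nM. If a doubling separates two states, wide spacing would leave me with a tie.

I can't assume this line is that sensitive, since those numbers rest on a single construct. I won't write "plateau" or "no rescue" until I have compared 5 nM with 1 µM. If the latter adds transcript or recovery, I'll titrate from 1 nM up to it, then narrow in twofold.

I'll score cell shape and caulonemata at five days, and gametophores at four weeks on ammonium-free medium. Solvent colonies must look null, and wild type must tolerate the doses.

My ranking will follow the dose at which each feature appears, because RT-qPCR may be near its detection limit there. I'll also divide transgene abundance by the summed wild-type abundance of all members, since even my maximum might restore only part.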